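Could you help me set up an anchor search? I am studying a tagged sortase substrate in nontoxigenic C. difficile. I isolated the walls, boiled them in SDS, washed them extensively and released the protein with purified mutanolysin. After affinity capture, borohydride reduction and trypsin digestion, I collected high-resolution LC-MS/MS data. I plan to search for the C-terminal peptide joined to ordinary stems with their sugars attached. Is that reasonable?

Your walls were isolated and boiled in SDS before digestion, which strips away or inactivates the cell's hydrolases. Stems lacking L-Ala are a concern when intact cells are digested, or when an enzyme such as CD27L has only a presumed specificity. Mutanolysin is a well-characterized muramidase that cuts the glycan, so go ahead with stems that begin at L-Ala and retain their sugars.

1. End the protein's peptide at the sorting-motif threonine.
2. Add 372.164 Da for the ordinary tripeptide or 443.202 Da for the tetrapeptide.
3. Add 480.196 Da for each reduced disaccharide. Include versions 42.011 Da lighter, because much of the glucosamine in C. difficile is deacetylated.
4. Include cross-linked dimers and stems with Gly in the fourth position.
5. Confirm matches through sugar losses and peptide fragments. Threonine-containing y ions carrying an extra 172.085 Da identify meso-diaminopimelate as the attachment residue.

A sugar-bearing stem with one Ala, one Glu and one meso-diaminopimelate can be read as the usual tripeptide, since the sugar attaches through L-Ala. State that stereochemistry is inferred from known wall chemistry.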